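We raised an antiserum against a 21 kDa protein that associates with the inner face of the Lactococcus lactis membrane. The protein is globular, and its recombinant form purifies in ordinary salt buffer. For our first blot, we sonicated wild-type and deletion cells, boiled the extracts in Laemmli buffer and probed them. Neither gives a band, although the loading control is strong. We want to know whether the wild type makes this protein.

Every extract was boiled. Band intensity is proportional to abundance × antibody response × the fraction still detectable after preparation. Boiling can push that fraction toward zero even for a soluble, globular membrane-associated protein, while sparing the loading control. Evidence for this is limited, so isolate that factor by holding the others constant.

Sonicate both strains on ice with protease inhibitors, add reducing Laemmli buffer and split. Leave half at room temperature for 10–15 minutes, heat half at 95 °C for 5 minutes, and blot equal amounts together. A band exclusive to unheated wild type means boiling hid the protein.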